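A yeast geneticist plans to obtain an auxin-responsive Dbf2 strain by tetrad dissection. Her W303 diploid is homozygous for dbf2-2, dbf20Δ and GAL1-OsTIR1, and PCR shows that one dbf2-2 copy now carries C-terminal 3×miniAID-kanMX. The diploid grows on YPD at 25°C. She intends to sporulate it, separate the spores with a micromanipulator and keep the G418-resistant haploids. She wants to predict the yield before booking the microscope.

A spore forms a colony only if its own genes supply every essential activity. The diploid has an untagged dbf2-2 copy, but a tagged spore has neither that copy nor DBF20. The tag pushes its weakened kinase below the survival threshold without auxin or galactose. Each tetrad should therefore give at most two colonies, both G418-sensitive. A single miniAID repeat is also lethal, so shortening changes nothing.

It follows that the cell's need for the kinase must be lowered first. Dbf2 promotes Cdc14 release, and dominant CDC14-TAB6-1 loosens Cdc14's nucleolar anchoring. Introduce one copy into the diploid, confirm it by sequencing, and then dissect at 25°C. If the bypass segregates independently of the tag, the expected fraction of spores that are tagged and viable is ½ × ½ = ¼, and all should carry the bypass.

Confirm their dbf2-2 mutations. Because the bypass is partial, they should grow at 30°C on 2% raffinose with 1% galactose, but stop when 0.1–0.25 mM indoleacetic acid is included. Use untagged CDC14-TAB6-1 siblings as controls.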